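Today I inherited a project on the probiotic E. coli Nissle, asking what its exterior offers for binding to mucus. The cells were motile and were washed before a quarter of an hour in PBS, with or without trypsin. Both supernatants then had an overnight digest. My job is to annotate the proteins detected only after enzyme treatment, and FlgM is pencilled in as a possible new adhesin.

I cannot call FlgM an adhesin, or even surface-bound, on this basis. It is a soluble export product, and trypsin may change how much leaves the cells or survives sample handling. The untreated tube can thus lack it even after thorough digestion. I will first divide all identifications into anchored, secreted and cytoplasmic sets, then mark enzyme-only secreted entries as showing protease-dependent recovery. Only anchored entries go forward. I am extrapolating from sparse Salmonella evidence, so I would immunoblot pellets and supernatants before saying more about where FlgM resides.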